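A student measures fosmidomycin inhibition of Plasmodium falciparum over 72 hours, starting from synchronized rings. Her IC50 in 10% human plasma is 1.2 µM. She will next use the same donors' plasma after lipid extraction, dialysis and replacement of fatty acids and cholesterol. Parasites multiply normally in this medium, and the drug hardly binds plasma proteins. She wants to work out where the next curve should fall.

Suppose half-maximal growth requires an isoprenoid supply T for prenylation. Synthesis provides S(c), which falls with drug concentration c, while prenol salvage provides P. Thus S(IC50) = T − P. Without drug, synthesis alone suffices, hiding P.

Even 10% plasma contributes appreciably to P, probably through geranylgeraniol. Extraction reduces P, so less drug halves growth. Limited evidence suggests roughly threefold less. She should therefore center twofold dilutions on 0.4 µM, span 0.025–6.4 µM, and measure IC50(whole)/IC50(delipidated) side by side for each donor.

She cannot set P to zero for extracted plasma or lipid-rich albumin, since both cultures still permit salvage.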